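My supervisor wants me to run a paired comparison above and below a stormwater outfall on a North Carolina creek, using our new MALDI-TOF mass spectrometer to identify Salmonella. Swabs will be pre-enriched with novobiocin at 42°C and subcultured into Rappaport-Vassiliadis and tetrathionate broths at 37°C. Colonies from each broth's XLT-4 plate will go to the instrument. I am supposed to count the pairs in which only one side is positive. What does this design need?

The spectrometer can identify only the colonies I bring it, so it cannot repair a loss during culture. Southeastern US creek swabs enriched on this schedule do suffer such a loss. Both broths miss some Salmonella, which can amount to a fifth of positives or more.

Pairing doesn't protect me either. If both sides carry Salmonella and the broths miss it upstream, that pair falsely points at the outfall. I have no assurance that misses will fall evenly on the two sides.

Every swab therefore needs a route around the broths. While inoculating them, at biosafety level 2, I will also streak the pre-enrichment itself onto XLT-4 and give it 24–48 hours at 37°C. For swabs with two negative broths, I will purify suspects from this plate, test them with Salmonella antiserum, and use the spectrometer to resolve doubtful ones.

I will treat both banks of samples identically on every date, log each isolate's route, and classify a pair only after its direct plates have been read.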